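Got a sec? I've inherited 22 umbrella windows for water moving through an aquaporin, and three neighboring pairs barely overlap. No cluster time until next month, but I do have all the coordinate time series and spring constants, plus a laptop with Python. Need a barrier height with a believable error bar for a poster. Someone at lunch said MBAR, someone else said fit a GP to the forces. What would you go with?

I'd fit the GP to the mean forces and use MBAR as a cross-check. MBAR needs overlap to connect neighboring windows, so your three weak links could dominate its error. The GP bridges them by assuming the force varies smoothly. Both run easily on a laptop.

- Plot each time series, discard the initial drift, and check the units and whether the bias is k/2 or k times the squared displacement.
- For the k/2 convention, estimate the free energy gradient as k times (center minus mean position), and assign it to the mean position.
- Get each gradient's standard error by block averaging, lengthening the blocks until the error levels off.
- Fit a Matérn 5/2 kernel in scikit-learn, passing the squared errors as alpha and adding a WhiteKernel to learn one extra noise variance. Block errors miss whatever the kernel can't describe, and with too little noise the length scale can collapse to chase it. Start the length scale at about twice the window spacing and optimize it with the noise. The extra term may prove unnecessary, but check that the length scale hasn't ended up far below the spacing.
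- Draw 1,000 posterior gradient curves, leaving the white noise out of the draws, integrate each, and take its maximum minus the bulk water value. Report the median and 95% interval, which accounts for correlations along the profile.

Then refit with the length scale halved and doubled, and with each half of the data separately. If the barrier moves beyond your interval, show that spread too. For the MBAR check, use pymbar on decorrelated samples. Agreement within well-connected stretches, with offsets across the gaps, points to overlap as the cause of any mismatch.

Look closely at where the gaps fall. Windows tend to slide off sharp barriers, so a gap at the ar/R constriction or NPA motifs could hide a peak that neither method can recover. In that case, label the barrier provisional and add stiffer windows there next month. If the GP is temperamental, trapezoidal integration of the same gradients with a block bootstrap is a respectable fallback.

On the poster, put the histograms under the profile and say that the interval covers statistical uncertainty only.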